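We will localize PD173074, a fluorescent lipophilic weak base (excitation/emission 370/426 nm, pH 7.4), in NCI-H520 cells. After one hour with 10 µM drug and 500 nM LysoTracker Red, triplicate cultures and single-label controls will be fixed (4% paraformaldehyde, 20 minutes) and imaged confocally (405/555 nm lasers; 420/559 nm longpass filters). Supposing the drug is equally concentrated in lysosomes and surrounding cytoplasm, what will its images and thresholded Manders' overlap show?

Equal concentrations give equal brightness only if the drug fluoresces similarly in both compartments. Protonation in acidic lysosomes could alter its emission, and roughly twofold brightening could create convincing puncta. However, these cells are imaged after 20 minutes in paraformaldehyde, which stops proton pumping and largely dissipates the pH gradient. Both compartments should then sit near the buffer's pH, making acid-dependent brightening unlikely. Fixation and washing may remove some drug, mainly dimming the image.

The 420 nm longpass filter could also admit LysoTracker emission. Excitation of that dye at 405 nm is weak, so sequential acquisition should keep this small, and the LysoTracker-only control will reveal any false puncta.

Under the stated assumption, the drug should appear as diffuse cytoplasmic fluorescence, with no enrichment at the retained LysoTracker puncta. With thresholds just above background, the fraction of drug signal overlapping LysoTracker will be low, approximately the lysosomal share of the drug-positive area. The reverse Manders' coefficient can approach one, because every lysosome lies within diffuse drug signal, and will fall sharply if the drug threshold exceeds the cytoplasmic level. Both should be reported, since that high reverse value would not indicate accumulation.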